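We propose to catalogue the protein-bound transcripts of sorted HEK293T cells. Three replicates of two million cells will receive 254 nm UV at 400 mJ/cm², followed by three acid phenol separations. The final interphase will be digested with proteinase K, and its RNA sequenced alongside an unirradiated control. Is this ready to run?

My attention went to the pairing of a small sample with capture that relies on crosslinks. When links are rare, anything that needs one per molecule is mostly lost. This is probably why UV gives poor protein yields in phase separation, and why a search for binding proteins in so few cells would call for 0.1% formaldehyde for 10 minutes, with UV kept for confirming direct contact.

That difficulty, however, requires that the proteins be what is measured. You will digest them and read the RNA. A few crosslinks can bring a whole transcript to the interphase, even if most of its proteins stay unlinked.

Formaldehyde's advantage in protein recovery is thus no reason to alter this proposal. Irradiate at 400 mJ/cm², carry out the three separations, and sequence as written.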